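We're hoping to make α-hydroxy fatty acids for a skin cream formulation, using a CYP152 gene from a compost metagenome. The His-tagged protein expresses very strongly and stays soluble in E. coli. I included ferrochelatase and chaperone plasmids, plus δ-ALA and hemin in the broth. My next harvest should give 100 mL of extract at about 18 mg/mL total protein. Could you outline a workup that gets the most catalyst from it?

The biggest gain is likely to come from loading heme into the enzyme before chromatography. Supplemented cells can leave roughly half of an abundant CYP152 as apoprotein, which an immediate workup would simply purify along with the working enzyme.

Clear the extract, treat it with 0.1% (v/v) polyethylenimine, and clear it again. Remeasure protein, and reserve a small portion to purify untreated.

Calculate hemin in mg as 0.02 × protein in mg/mL × volume in mL, which is 36 mg on your estimate. I would dissolve it freshly in dilute NaOH, stir it in dropwise and check the pH. Leave it for 16 hours, ideally at 4 °C under foil.

Remove the precipitate, then use Ni-NTA and a desalting column, which also take out surplus hemin. A reasonable hope is 50% more holoenzyme, with occupancy leveling off around 75%.

Your homolog may behave differently, and the dose is not optimized. Assay both portions by pyridine hemochromagen and Bradford, and compare total activity and turnover per heme before adopting this routinely.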